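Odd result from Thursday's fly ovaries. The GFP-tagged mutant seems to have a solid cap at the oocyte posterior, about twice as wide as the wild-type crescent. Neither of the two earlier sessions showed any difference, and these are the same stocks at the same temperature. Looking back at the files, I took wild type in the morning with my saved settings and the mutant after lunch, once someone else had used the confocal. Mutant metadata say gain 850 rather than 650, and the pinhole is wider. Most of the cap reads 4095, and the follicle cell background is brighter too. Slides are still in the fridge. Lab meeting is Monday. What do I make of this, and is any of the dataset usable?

The cap is most likely an ordinary crescent imaged with different settings. Higher gain pushes its dim edges into view and its center to 4095, the 12-bit ceiling, while the wider pinhole adds out-of-focus light. Together they make it look solid and wide. The brighter follicle cells and your two earlier sessions both fit.

Thursday's wild-type images are usable on their own if unsaturated, as are the earlier sessions if their settings match. The mutant images can show egg chamber stage, morphology and that the protein reaches the posterior, but not its width or intensity. Rescaling cannot recover clipped pixels or undo the pinhole change.

One session with the existing slides should settle it before Monday:

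1. Keep them cold and dark, and check that they have not dried out. GFP in fixed, sealed samples usually lasts well for several days.
2. Reload the settings from a morning wild-type file, then verify gain 650, pinhole, laser power, offset, objective and zoom, since reloading does not always restore everything.
3. Check the brightest samples of both genotypes with the range indicator. If either saturates, lower the gain for both.
4. Image both genotypes in one sitting, alternating slides. Aim for 10 to 15 stage-matched egg chambers each, preferably ones you have not already bleached.
5. With filenames blinded, measure background-subtracted profiles through the crescent and compare full width at half maximum, which is much less sensitive to brightness than the visible edge.

Also take one wild-type oocyte at the afternoon settings. If it develops the same cap, you have a direct demonstration for lab meeting. If the mutant is still wider at matched, unsaturated settings, repeat with a fresh dissection before believing it.

If the slides have faded or you cannot get microscope time, present the earlier sessions as showing no detectable difference, and say that Thursday's comparison needs repeating because the settings changed.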